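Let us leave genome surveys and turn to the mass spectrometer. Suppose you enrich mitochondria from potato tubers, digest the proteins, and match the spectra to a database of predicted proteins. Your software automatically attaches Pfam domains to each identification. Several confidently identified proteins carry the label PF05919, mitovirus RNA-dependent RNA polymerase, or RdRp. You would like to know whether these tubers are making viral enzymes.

Your spectra support the presence of those proteins, but the word "mitovirus" came from a profile search. A profile recognizes whatever resembles its training sequences, and this one's have included reverse transcriptase relatives, or RTs for short. Plant mitochondria use such relatives, the maturases, to splice their RNA. Neither more peptides nor a smaller E-value will settle which kind you have.

So retrieve the alignment behind the profile and draw its tree. Use members of established function to find the RdRp branches and the RT branches. If you find both, turn each group into its own profile. Now score the full database sequence of each identified protein twice, and take RdRp bits minus RT bits. A clearly positive answer keeps it in contention. To learn how small a difference is undecidable, try known enzymes that you left out of training.

Even if the alignment proves clean, screen for RTs with BLAST and PalmScan. Then ask for two more signs of an RdRp, such as its catalytic core and a structural match.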